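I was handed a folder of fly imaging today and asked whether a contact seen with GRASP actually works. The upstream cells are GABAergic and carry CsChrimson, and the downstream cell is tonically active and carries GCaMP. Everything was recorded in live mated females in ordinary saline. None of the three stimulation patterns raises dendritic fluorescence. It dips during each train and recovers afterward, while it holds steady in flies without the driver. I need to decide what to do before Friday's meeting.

The dip follows the light, and that is the sign I would expect from a GABAergic input onto an active cell. I already have a response.

I would worry about masking if a presumed excitatory contact gave flat traces in the intact brain. Then I would reimage after 15 minutes in 150-300 µM picrotoxin with 50 µM CGP54626, treating the controls alike. Here nothing is hidden, and those drugs would block the very receptors this connection probably uses. I will analyze the saline data as they stand.

I'll take F0 from 10 s to 0.2 s before each train and calculate (F − F0)/F0 in the dendrites. Then I'll integrate from onset to 1 s past offset, relative to the last second before the light, keeping the negative sign. Each fly contributes one average per pattern, and I want about 10-20 flies per group for Mann-Whitney tests against the driverless controls, with Holm correction. If the difference holds, I'll report a functional inhibitory pathway and leave its directness open.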